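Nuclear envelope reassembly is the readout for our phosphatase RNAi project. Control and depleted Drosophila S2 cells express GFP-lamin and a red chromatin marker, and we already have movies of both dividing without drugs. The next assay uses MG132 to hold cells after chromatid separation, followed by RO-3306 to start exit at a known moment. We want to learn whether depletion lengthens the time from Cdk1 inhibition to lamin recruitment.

Recruitment times are meaningful only if cells are still arrested when RO-3306 arrives. MG132 given at onset holds human U2OS or RPE1 cells, but acts roughly 30–60 minutes too late in S2 cells, whose lamin would return unprompted.

1. Register plenty of metaphases in each dish and capture a starting image, because only some will prove usable.
2. Apply 20 µM MG132 straight away, record the time and keep it present. This gives the inhibitor its head start.
3. Scan every five minutes for an hour or more, and shortlist cells whose sisters part about 30–60 minutes after dosing. Faster cells usually escape, while slower ones tend to remain in metaphase.
4. Chart fate against time from dosing to onset for each RNAi condition, because the window is only loosely established and depletion might shift it.
5. Require persistently condensed chromatids without a lamin rim, to exclude cells already exiting.
6. Add 10 µM RO-3306 when shortlisted cells have been held for 30–60 minutes. Time lamin recruitment from this addition, matching arrest durations between conditions so that they cannot explain a difference.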